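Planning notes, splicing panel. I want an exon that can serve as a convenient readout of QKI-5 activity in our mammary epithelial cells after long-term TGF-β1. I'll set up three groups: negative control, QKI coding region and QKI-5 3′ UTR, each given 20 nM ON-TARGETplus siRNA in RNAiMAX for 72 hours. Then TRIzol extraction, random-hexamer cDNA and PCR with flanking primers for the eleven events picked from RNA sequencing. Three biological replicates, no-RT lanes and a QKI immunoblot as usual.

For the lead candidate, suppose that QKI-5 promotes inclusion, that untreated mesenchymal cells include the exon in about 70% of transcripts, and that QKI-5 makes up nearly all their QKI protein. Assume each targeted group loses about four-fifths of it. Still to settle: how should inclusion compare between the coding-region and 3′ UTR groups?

The coding-region siRNA should hit all QKI isoforms, whereas the 3′ UTR siRNA should spare QKI-6 and QKI-7. That distinction counts for little here, because QKI-5 makes up nearly all the protein. Both groups will be left with about a fifth of their QKI-5, and 72 hours should allow much of the previously spliced mRNA to be replaced for a transcript with typical turnover.

Could either siRNA shift this exon by silencing something else? To separate the groups, an unintended target would have to regulate this particular exon and be knocked down enough to rival an 80% loss of its known regulator. That is unlikely with a moderate 20 nM dose of siRNAs modified to reduce seed-mediated silencing. The two reagents also have different sequences, so a shared off-target effect that mimics QKI-5 loss is less likely still. General transfection stress is covered by the negative control.

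I'll calculate inclusion as the included product divided by the sum of included and skipped products, correcting band intensity for length. The negative control should stay near 70%. The size of the fall can't be predicted from the knockdown alone, since it depends on how steeply this exon responds to QKI-5.

Inclusion should drop below the control by about the same amount in the coding-region and 3′ UTR groups, with both shifting towards the shorter, skipped product.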